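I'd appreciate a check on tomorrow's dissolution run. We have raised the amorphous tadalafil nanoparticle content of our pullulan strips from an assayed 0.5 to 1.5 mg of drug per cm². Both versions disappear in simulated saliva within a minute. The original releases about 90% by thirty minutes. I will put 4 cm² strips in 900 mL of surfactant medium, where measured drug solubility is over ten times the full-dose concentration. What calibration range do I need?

The usual approach scales concentration with payload, and its weakness appears in persistent gels, where extra amorphous drug may precipitate internally and lower the mass released. Your strips vanish within a minute, leaving no such gel, so scale normally.

Multiply payload, area and expected fraction, then divide by volume: 1.5 × 4 × 0.9 ÷ 900 gives 0.006 mg/mL, or 6 µg/mL. Standards from 0.2 to 8 µg/mL should cover early samples through complete release. Keep the pullulan and run your normal schedule, with the original strip as a reference.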